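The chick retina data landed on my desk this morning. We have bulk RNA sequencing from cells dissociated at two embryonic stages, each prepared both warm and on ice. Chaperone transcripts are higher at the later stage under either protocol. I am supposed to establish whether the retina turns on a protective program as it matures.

These libraries come from cells that stayed alive while being pulled apart, so they contain embryonic RNA plus whatever was transcribed during digestion. Ice reduces that addition, but it can leave heat shock induction running and provoke a separate cold response. Older retinas might simply react more strongly to both protocols. The cold evidence is limited to zebrafish larvae, so I need a direct test in chick.

I will replicate both digests at each stage with 10 mM 4-thiouridine, keeping them dark for the 30 minutes. Parallel digests without label will reveal background and any effect of the label on expression. If delivery works, I will also label intact embryos for 30 minutes and homogenize their retinas straight away, remembering that injection can cause stress.

After iodoacetamide alkylation and sequencing, I will mask variants and compute T-to-C conversions per reference T sequenced for every gene. If the chaperones sit five or more standard deviations above the mean only after digestion, our handling induced them. If they are also heavily labeled in embryos, fast turnover could explain it. Until then, I will record their origin as unresolved.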